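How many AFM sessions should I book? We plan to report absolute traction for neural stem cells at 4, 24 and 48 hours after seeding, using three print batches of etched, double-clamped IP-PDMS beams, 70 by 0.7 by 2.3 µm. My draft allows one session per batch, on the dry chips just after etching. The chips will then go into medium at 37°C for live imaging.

Batch variation would be most people's first thought, and you've allowed for it by measuring all three. Look instead at where the sessions fall: every one precedes a change in the sensor's conditions. When a narrow span is pinned at its ends, new conditions can shift the stress within it, and its stiffness with it. Replicating beforehand only makes the wrong number more precise.

In your schedule, the important event is wetting. It leaves these beams with about a sixth of their dry stiffness, conceivably by letting shrinkage tension relax. All three batches could agree nicely while every force was sixfold too high. Warming and the next two days contribute little, so the time course wouldn't alert you either.

Keep the three sessions, but run them in liquid after about an hour's immersion, pushing sideways at midspan over the deflections the cells will produce. Add short bookings at 24 and 48 hours for one cell-free chip kept in warm medium, to confirm stability. Don't save instrument time by simulating a batch or rescaling to theory, because models lacking prestress fall short of the wet stiffness by three to eight times. Provided the spare chip holds steady, use each batch's single wet calibration for all three time points.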